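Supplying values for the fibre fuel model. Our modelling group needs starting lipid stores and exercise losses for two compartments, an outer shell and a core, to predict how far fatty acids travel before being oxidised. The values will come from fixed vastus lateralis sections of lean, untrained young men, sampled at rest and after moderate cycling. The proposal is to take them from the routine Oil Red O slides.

1. Stain spare sections with BODIPY 493/503 for these inputs. It resolves more droplets and gives more repeatable content. Oil Red O would load nearly half the signal into the shell, compared with just over a quarter, and might leave the core looking unused when BODIPY shows depletion. Every predicted distance would inherit that difference.
2. Mount both time points together and label laminin and fibre type, so that pairs share staining conditions and boundaries are clear.
3. Capture images within a day, since droplet counts can drop in stored, repeatedly imaged sections.
4. Define a 5 µm shell and hold thresholds constant. Calculate each compartment's content as 100 × stained area / compartment area, and supply its area too, because the compartments differ in size.
5. Test the region-by-time interaction before assigning different loss rates. One significant compartment does not establish a difference.
6. Send the modellers the BODIPY values with the dye stated, since it is not proven free of bias. Do not build in a shell preference supported only by Oil Red O.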